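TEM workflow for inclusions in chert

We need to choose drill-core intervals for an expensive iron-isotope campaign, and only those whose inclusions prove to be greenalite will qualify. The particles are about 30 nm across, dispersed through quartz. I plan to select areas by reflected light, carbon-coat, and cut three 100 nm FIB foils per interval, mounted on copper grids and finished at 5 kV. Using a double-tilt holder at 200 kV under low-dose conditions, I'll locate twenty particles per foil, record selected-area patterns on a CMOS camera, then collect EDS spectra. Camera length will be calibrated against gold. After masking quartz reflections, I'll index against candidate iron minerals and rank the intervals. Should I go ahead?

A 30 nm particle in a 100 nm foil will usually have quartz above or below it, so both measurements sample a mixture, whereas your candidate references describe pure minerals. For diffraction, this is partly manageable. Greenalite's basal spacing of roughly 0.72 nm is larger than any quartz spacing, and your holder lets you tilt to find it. Related layer silicates share that spacing, however, so proof rests on fainter reflections. Could you trust those after masking? Quartz makes up nearly all the selected volume, and electrons diffracted by both crystals produce spots belonging to neither lattice. A mask leaves these behind, and a smaller aperture cannot exclude overlying quartz, so you risk ranking intervals on false spacings.

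Can the quartz lattice be removed without losing the particle? Principles alone do not say which is more fragile, but limited experimental evidence indicates that a 200 kV beam amorphizes quartz before the greenalite inside it. Constant low dose thus preserves the interference.

I would irradiate each selected area with a moderately spread beam until the quartz spots become a halo near 0.4 nm, then index what survives, seeking greenalite's roughly 2.3 nm superlattice alongside the basal row. Safe doses are not established, so first check on a spare grain that its spots stay sharp and unmoved.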